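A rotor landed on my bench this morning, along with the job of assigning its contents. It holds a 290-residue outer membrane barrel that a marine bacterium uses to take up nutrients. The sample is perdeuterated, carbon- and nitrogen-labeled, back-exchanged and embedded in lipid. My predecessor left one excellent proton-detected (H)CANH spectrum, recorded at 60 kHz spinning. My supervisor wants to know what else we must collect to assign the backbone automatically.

It is tempting to answer that we just need the other five standard 3D spectra. But narrow lines will not stop some of nearly 300 amides from coinciding, and when they do, the software cannot tell whose carbons are whose. I could end up with only one residue in four.

So my answer is eight spectra in total, with the last two chosen as a pair. One option is 4D (H)COCANH with (H)(CO)CACONH, where every link uses two carbons known to belong together. The other is 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, which gives the previous and next nitrogen without any carbon matching. I will run quick sensitivity tests and take the 4D route if the signal supports it, although I cannot claim it is more efficient per hour.

Either might bring me to around half the sequence, and piling on further experiments probably will not help much. These are weakly established estimates. Feeding FLYA different subsets of peak lists will reveal where my own returns diminish. From there I will inspect each stretch and extend it manually.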